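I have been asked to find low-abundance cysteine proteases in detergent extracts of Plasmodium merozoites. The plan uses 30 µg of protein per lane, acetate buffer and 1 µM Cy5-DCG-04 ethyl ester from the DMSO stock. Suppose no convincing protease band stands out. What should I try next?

Before turning anything up, I notice that I am using a delivery form with nothing to deliver it into. Compounds masked for cell entry depend on enzymes to unmask them, and I can't count on those working after lysis.

So my probe may remain an ester, lacking the carboxylate that probably guides it into the active site. In extracts like these, most of what the ester labels can be nonspecific. More probe or more time could bury my targets further, and I might wrongly call them absent.

My next move is to make the free acid, which can label more selectively. I'll mix 1 µl of 1 mM stock, 8 µl of water and 1 µl of 100 mM NaOH, wait one hour, and dilute it a hundredfold into extract. Beside the ester, with and without E-64, it should keep the competed bands and show fewer of the rest.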